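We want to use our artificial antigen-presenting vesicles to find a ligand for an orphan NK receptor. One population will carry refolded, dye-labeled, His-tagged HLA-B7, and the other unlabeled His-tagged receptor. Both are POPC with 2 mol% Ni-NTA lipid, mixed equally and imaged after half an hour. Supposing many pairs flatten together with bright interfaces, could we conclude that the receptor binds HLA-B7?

Your design credits every adhesion to the two different partners, although each population also meets its own kind. Proteins with no known affinity for themselves sometimes join membranes anyway, probably because a membrane concentrates and aligns them until feeble interactions add up.

Here, two HLA-coated vesicles could produce just the picture you describe. The error runs toward a false hit, and you could name a ligand for a receptor that binds nothing in the dish.

So you couldn't conclude that yet. Refolded, labeled class I peptide-MHC can make Ni-NTA vesicles adhere and accumulate between them on its own, although many similarly anchored proteins don't. Image your HLA-B7 alone at the planned loading, and the receptor alone too, with CD58 alone as a negative control. Divide background-subtracted contact intensity by the sum of the two free-membrane intensities, so that mere overlap gives 1. Then put a lipid dye in the receptor vesicles and score HLA–HLA and HLA–receptor contacts separately, across at least three preparations. Only enrichment at identified mixed pairs supports your claim.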